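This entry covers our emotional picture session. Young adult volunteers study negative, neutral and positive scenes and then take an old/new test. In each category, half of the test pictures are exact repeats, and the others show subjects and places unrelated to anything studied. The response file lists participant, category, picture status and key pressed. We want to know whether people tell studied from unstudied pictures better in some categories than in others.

Old/new scoring becomes ambiguous when a test includes lures that resemble studied pictures. Calling a lure new can reflect either a detected change or an original that was never retrieved, so such tests need a separately scored "similar" response. Here, every unstudied picture is unrelated to the study set. It has no original to retrieve and no change to detect, so use the standard analysis.

1. Keep the two response keys, because the question concerns ordinary recognition.
2. Count "new" responses to unstudied pictures as correct rejections. Finding nothing in memory is a proper basis for that answer.
3. Compute the hit rate, H = P(old | repeat), and the false alarm rate, F = P(old | unstudied), for each volunteer and category. Willingness to say "old" can vary by category.
4. Calculate H − F to allow for that willingness, or use d′ = z(H) − z(F) if you need a signal detection measure.
5. Compare categories with a repeated-measures analysis, since everyone saw all three.
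6. Check independent arousal ratings before crediting valence, because negative pictures are often more arousing.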